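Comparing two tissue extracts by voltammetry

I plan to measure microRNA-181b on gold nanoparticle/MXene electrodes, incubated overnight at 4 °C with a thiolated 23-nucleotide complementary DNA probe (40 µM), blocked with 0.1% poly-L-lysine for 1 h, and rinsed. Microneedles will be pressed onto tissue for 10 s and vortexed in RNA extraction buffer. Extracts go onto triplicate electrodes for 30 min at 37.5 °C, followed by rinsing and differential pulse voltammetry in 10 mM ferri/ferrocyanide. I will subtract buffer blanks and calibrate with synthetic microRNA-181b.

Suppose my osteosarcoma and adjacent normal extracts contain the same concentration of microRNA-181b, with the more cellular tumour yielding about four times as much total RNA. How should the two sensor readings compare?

The sensor reports how easily ferri/ferrocyanide reaches the electrode. Captured RNA adds negative charge and bulk, lowering the peak current, but any other RNA that survives the rinse does the same. Equal target concentrations therefore give equal readings only if everything else retained is negligible or equal.

Cross-hybridisation and small metabolites are possible interferents. Unrelated microRNAs should pair poorly with a 23-nucleotide probe at 37.5 °C, although close miR-181 relatives could contribute. Lactate is singly charged, binds weakly and should mostly rinse away. Neither is likely to dominate.

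The blocking layer matters much more. Poly-L-lysine is a polycation that holds nucleic acids regardless of sequence. Applied at 0.1%, it should coat both the surface and the DNA probe, leaving excess positive charge that attracts the anionic redox couple. Ribosomal and transfer RNA will bind through many contacts, resist an ordinary rinse and neutralise that charge, lowering the current just as the target does. Since one microRNA makes up very roughly a ten-thousandth or less of total RNA mass, retaining even a small fraction of the rest would outweigh specific capture.

This error does not cancel. The buffer blank contains no RNA, the synthetic standards contain no bulk RNA, and the tumour extract brings four times as much background as the normal extract.

The tumour should therefore show greater current suppression and a falsely higher apparent microRNA-181b concentration, with both extracts probably overestimated. The difference need not be fourfold, because adsorption and calibration are nonlinear, and if both extracts saturated the coating they could agree without measuring the target at all. The remedy is to replace poly-L-lysine with mercaptohexanol, bring standards, blanks and extracts to the same total RNA concentration with target-free carrier, and confirm that scrambled-probe electrodes respond little to either extract.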